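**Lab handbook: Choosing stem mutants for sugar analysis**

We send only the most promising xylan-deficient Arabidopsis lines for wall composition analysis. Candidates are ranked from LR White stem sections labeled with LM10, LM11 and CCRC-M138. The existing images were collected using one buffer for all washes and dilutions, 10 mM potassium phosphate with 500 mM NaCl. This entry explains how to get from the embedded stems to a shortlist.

1. Hold the ranking, because 500 mM NaCl can weaken LM binding and mimic xylan deficiency.
2. Relabel separate LM slides using 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl for every wash and the secondary dilution, since bound primary sits in both. Keep CCRC slides at 500 mM.
3. Include adjacent wild-type sections and no-primary controls at both concentrations, imaged identically, because the evidence for this adjustment is thin. Do this before replacing the anti-rat secondary.
4. If specific signal recovers, rank from the new images, since the originals understated it.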